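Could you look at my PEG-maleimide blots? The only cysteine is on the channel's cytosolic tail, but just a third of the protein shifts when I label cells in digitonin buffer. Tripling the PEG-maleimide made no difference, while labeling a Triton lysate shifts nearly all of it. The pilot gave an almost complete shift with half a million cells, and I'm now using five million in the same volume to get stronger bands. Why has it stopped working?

You have most likely run short of digitonin. It works by binding membrane cholesterol, so the amount per cell matters as well as the concentration, and you now have a tenth as much per cell as in the pilot. PEG-maleimide can't cross intact membranes, so if only a third of the cells open, only a third of the channel shifts. That also fits with extra reagent doing nothing and Triton restoring the shift.

The safest fix is to reproduce the pilot at ten times the volume, keeping the cell density and both reagent concentrations the same. After labeling, quench with 10 to 20 mM DTT, pellet the cells and lyse them in a small volume to get your stronger bands. Quench before lysis so that nothing labels after solubilization. Permeabilized cells pellet loosely, so take care removing the supernatant.

If that uses too much PEG-maleimide, permeabilize in the large volume, then pellet and label in a small one. This also washes out glutathione, which competes for the maleimide. Alternatively, keep your current volume and try two, five and ten times the digitonin. Choose the lowest dose that works, because excess starts to open internal membranes and extract protein.

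You can confirm the cause in ten minutes by putting cells in your digitonin buffer at both densities and adding trypan blue. I'd expect nearly all to stain at the pilot density and roughly a third at the new one. Aim for over 95%, and resuspend thoroughly, since clumps shield the cells inside them.

If both densities stain poorly, make fresh digitonin, as it can precipitate on storage. If both stain fully but the shift stays low, wash out the cytosol and label with fresh PEG-maleimide at pH 7.0 to 7.5. Run half a million cells alongside as a positive control, and keep the Triton sample as your reference for complete labeling. Pooling several pilot-sized reactions after quenching is a reliable fallback.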